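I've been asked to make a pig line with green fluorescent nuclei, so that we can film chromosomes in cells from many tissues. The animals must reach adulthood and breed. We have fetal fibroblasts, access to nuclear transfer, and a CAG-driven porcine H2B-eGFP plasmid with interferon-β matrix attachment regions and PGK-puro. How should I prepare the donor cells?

Randomly integrating that plasmid is tempting, but it can give evenly labeled piglets that develop hind limb lameness, tremor and ataxia at three to five months, badly enough to need euthanasia. The construct causes this. Whether the culprit is excess fusion protein, the attachment regions or the cassette is unsettled.

I'll leave out CAG and both extras, and put IRES-H2B-eGFP into the 3′ untranslated region of one ACTB allele. That gives fertile pigs without the disease through at least two years. Cultured cells will be about half as bright, which is enough for filming chromosomes.

My donor needs 1 kb homology arms, must preserve the stop codon and native polyadenylation signal, and must lack the guide target. I'll nucleofect 5 × 10^5 fibroblasts with 500 ng each of circular donor and Cas9/guide plasmid, sort green cells at 96 hours, and plate 100 per 100 mm dish. Before nuclear transfer, PCR must confirm both junctions and a wild-type allele.

Since healthy piglets can't rule out late disease, I'll expand only after following the founders into adulthood.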